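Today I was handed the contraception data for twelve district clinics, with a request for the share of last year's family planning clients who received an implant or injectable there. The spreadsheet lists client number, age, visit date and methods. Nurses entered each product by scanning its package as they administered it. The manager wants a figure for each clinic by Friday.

Would these be undercounted? That happens when women must volunteer their methods in an interview. Naming each one can then double implant and injectable reports in places, with modern gains rivaling traditional gains, or exceeding them under most-effective-method coding. Evidence for that is mixed, so with interview data I would check through a pilot.

Here, products were scanned as they were given, and nothing depended on a client mentioning them. I will count distinct clients who received either product, divide by all distinct family planning clients at that clinic and report the percentages.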